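Can a molecule retain all its binding sites and still bind badly?

A seemingly shapeless protein fragment with two binding motifs can. If it is unfolded during purification, its weaker motif may scarcely engage afterwards, possibly because a local fold that placed it correctly never returns. Binding can thus depend on support beyond the contact itself.

**Worked case**

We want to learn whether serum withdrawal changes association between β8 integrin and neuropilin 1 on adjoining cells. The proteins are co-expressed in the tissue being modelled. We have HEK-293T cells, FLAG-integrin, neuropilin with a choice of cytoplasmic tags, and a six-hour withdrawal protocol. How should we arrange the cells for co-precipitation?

Any reconstruction risks discarding such support and understating binding. Capture across cells corresponds to the weaker motif, and neuropilin in the bait cell to the presumed fold. Giving each population one protein would leave the baseline blank, concealing any decrease.

Here the support must be added, since careful handling cannot preserve what was never expressed. Qualitatively, β8 needs neuropilin in its own cell to recover a neighbour's detectably.

Transfect one population with integrin plus Myc-neuropilin, and the other with HA-neuropilin. Mix after 24 hours and culture for 48, withdrawing serum from half the dishes for the last six. Compare HA per recovered FLAG, once the baseline exceeds no-bait, empty-neighbour and combined-lysate controls.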